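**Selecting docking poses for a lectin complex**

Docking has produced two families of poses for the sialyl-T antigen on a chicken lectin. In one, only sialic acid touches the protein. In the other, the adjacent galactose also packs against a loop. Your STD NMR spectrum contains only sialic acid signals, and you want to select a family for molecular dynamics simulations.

Do not reject galactose contacts on this spectrum. Hydroxyl bonding and peak overlap can conceal an indispensable residue covering about a third of the interface, with even its linkage proton unresponsive. Nobody can give you reliable odds of that, so establish the minimal ligand first.

Acquire matched spectra of the parent, its isomer with sialic acid α2,6-linked to galactose, and sialic acid α-methyl glycoside. Binding confined to the parent favours poses that engage galactose. Binding by all three shows that sialic acid is sufficient, making the simpler family a reasonable starting point.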